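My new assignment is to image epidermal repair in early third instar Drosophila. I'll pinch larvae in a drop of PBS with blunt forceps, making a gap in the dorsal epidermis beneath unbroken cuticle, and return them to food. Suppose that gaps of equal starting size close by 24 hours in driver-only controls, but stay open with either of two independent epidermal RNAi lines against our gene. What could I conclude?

I'm injuring a body that holds its contents under pressure, so could displaced organs be obstructing repair? Larvae needled in PBS regularly push out gut and fat body, which is why punctures are better made under mineral oil, followed by ten minutes in the oil on ice.

But expulsion needs an exit, and my pinch leaves the cuticle whole. Nothing can spill into the drop in any genotype. With matched starting gaps and two lines agreeing, I could conclude that the epidermis needs this gene for timely closure. I'll keep the PBS and read the result in the ordinary way.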